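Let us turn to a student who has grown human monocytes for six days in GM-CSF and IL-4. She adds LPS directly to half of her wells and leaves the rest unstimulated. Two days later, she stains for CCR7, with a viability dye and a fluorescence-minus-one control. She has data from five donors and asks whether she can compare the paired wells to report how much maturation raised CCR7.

You may remember that leftover IL-4 suppresses CCR7 when TNF-α alone drives maturation. In that case, we wash thoroughly and continue with only GM-CSF and TNF-α. But look at what she added. It was LPS, and with that stimulus IL-4 has little or no effect on CCR7. Adding it straight to the wells was fine, and she has no reason to repeat the cultures. She should gate on live single cells, set the threshold with her staining control, and report the stimulated minus unstimulated difference for each donor, just as she planned.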